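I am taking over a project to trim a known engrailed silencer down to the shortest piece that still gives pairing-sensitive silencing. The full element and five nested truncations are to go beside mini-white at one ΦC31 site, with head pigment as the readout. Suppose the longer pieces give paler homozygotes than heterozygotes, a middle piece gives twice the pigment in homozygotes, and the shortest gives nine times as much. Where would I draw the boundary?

I cannot place it until I know what the reporter does alone. At some Drosophila landing sites, empty mini-white gives several times to roughly ten times as much pigment in homozygotes as in heterozygotes. Requiring paler homozygotes, or treating a doubling as neutral, could make me stop trimming too early.

First, I will integrate the empty reporter at the same site as the truncations. This is the essential addition, and a ratio borrowed from another site will not do.

Second, I will raise heterozygotes and homozygotes of every line, including that control. I will use five-day-old females throughout, make replicate extracts of 30 to 50 heads, and subtract background.

Third, I will inspect the control. If its homozygotes consistently have clearly more than twice the pigment, doubling is the wrong baseline here. If it roughly doubles, normalizing will simply agree with assuming a doubling.

Fourth, I will divide each piece's heterozygote/homozygote ratio by the control's. A result near 1 means little or no pairing-sensitive silencing, and I will read higher results as retained silencing. If the control rose ninefold, the middle piece would score (1/2)/(1/9), or 4.5, and the shortest would score 1. The activity would then be lost between those two pieces.

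Fifth, I will put all four pigment values beside each score, because trimming could move the score by changing the heterozygotes. For the middle piece, whose homozygotes would still be darker, I should be especially careful in my wording. Its score would show a greater fold reduction in homozygotes without itself proving that pairing is the cause.

Finally, an element can score high at one site and near 1 at another. Before rejecting the shortest piece, I will try it at several sites, each with its own empty reporter. I will then take forward the smallest fragment that reproducibly scores above its control.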